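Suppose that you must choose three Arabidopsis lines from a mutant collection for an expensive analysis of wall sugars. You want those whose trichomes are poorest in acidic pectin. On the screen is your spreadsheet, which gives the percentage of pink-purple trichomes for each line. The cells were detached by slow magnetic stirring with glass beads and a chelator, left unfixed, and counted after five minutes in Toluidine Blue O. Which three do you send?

Taking the bottom three could spend your budget on lines with perfectly normal pectin. Most stirred trichomes are still pale at five minutes, yet they colour within about an hour. Vortexed ones colour quickly, probably because they are injured, so your ranking may simply show which lines break least easily. Stain again for 60 minutes, and divide the pink-purple count by every trichome examined, including the pale ones. That hour is only a starting point, so confirm in a few contrasting lines that the fraction has stopped rising. Then choose your three.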